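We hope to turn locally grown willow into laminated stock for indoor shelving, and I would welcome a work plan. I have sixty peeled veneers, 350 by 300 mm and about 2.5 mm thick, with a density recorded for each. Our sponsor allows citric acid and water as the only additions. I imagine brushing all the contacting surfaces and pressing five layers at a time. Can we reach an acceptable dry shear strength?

Possibly, but change the application first: give every bond line one dosed surface and one clean surface. In poplar, bringing two equally dosed surfaces together tends to make the plies separate severely. The recipe below is an unoptimised one for poplar, so your willow will have to confirm it.

Begin by sorting out the smoothest, lightest veneers for even uptake. Smoothness also helps because the acid bonds by esterifying the wood's lignin and carbohydrates, which must touch closely.

Prepare a 50% solution by weight. At 134 g/m², your 0.105 m² sheets need about 14.1 g per joint. Number each set from the bottom, and spray that mass on top of numbers one through four. Keep their undersides and all of number five clean. Label the wet sides, then dry everything for six hours at 60 °C.

Assemble in numerical order with the labels up and the grain running one way. With the platens at 180 °C, start at 1.5 MPa for 5 minutes and rise to 3.0 MPa for 10. Ease back to 1.5 MPa and then 0.5 MPa, for 2.5 minutes apiece.

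Once the panels cool, examine sawn edges and measure dry shear, taking 1 N/mm² as the minimum. Deep brown lines are expected, and an X-ray profile may show dense bands there. Record density and 24-hour swelling as well. An open joint should send you looking for an upside-down veneer or spray drift before you consider extra acid.

The warning about two coatings rests on qualitative evidence, and its cause is unknown. Your sixty sheets allow four panels each of three treatments: 14.1 g on one surface, about 7 g on both, and 14.1 g on both. Balance veneer density among them and hold drying and pressing constant. The first two test placement, and the last two test quantity. Damp service would require wet bond tests too.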